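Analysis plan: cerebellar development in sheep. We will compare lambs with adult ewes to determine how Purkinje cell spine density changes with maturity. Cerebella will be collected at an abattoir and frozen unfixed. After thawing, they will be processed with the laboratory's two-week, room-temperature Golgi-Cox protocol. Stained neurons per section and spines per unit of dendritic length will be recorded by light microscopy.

Staining temperature will be settled first. In frozen, unfixed human cerebellum, a month at room temperature shows roughly a quarter of the neurons seen near 0 °C, although dendrites extend somewhat farther. Sheep may behave differently. We will therefore take a few pairs of adjacent slabs from one brain, impregnating one of each in ice water for 30 days and its partner as usual. Neurons, spine density and reach will be scored blind at matched depth. If both stain poorly, we will examine tissue and reagents. We will adopt ice water if it reveals clearly more with adequate reach, and otherwise retain our protocol provided it stains well.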